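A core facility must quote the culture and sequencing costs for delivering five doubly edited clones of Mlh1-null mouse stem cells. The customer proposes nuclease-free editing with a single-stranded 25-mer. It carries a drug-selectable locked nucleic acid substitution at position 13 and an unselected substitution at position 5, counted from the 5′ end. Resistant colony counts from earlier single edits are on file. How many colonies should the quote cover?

Cost follows p, the fraction of resistant colonies retaining both changes. Selection requires only position 13, and internal cleavage of the 5′ arm usually discards position 5. Protection must therefore begin at that base and run inward, so specify phosphorothioate linkages 5–6, 6–7 and 7–8. Terminal protection misses the cuts, while a deeper block leaves some possible. Expect p to rise from roughly 0.1 to 0.9. Requiring P[Binomial(n, p) ≥ 5] ≥ 0.95 then gives seven colonies instead of nearly ninety. Quote ten, subject to a pilot, because these rates rest on one locus.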